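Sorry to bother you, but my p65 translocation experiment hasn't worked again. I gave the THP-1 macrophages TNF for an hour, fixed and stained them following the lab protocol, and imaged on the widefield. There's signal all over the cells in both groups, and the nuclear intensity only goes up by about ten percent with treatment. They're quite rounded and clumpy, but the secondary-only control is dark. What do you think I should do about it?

My best bet is that an hour is too late. TNF usually drives p65 into the nucleus by 15 to 30 minutes, after which newly made I kappa B alpha sends it back out. Try 0, 15, 30 and 60 minutes with 20 ng/mL TNF from a fresh aliquot, alongside 100 ng/mL LPS for 45 to 60 minutes as a positive control.

Cell shape is probably contributing too. In rounded clumps, a widefield collects cytoplasmic light from above and below the nucleus, which flattens any difference. Seed a well-dispersed suspension at about 100,000 to 150,000 cells per 24-well coverslip, differentiate with 25 to 50 nM PMA for 48 hours, then rest them without PMA for 48 to 72 hours. The rest also addresses the third possibility, that PMA has left your untreated cells already activated.

For analysis, focus through the middle of the nuclei and use only separate, spread cells, chosen without looking at p65. Subtract background, then divide the intensity in a slightly shrunken DAPI mask by that in a thin cytoplasmic ring. This ratio is more sensitive than nuclear intensity alone, and you can try it on your existing images today.

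The next run should separate the causes. An early peak means timing, while a response to LPS alone points to the TNF. Untreated cells should have visibly dark nuclei. If those appear only on a confocal, the problem is optical, and if they are bright even there, rest the cells longer.

Should nothing respond, stain HeLa cells with and without 30 minutes of TNF, since your dark control doesn't validate the primary. If they also fail, check that the protocol includes about 10 minutes of 0.2% Triton, then change the antibody.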